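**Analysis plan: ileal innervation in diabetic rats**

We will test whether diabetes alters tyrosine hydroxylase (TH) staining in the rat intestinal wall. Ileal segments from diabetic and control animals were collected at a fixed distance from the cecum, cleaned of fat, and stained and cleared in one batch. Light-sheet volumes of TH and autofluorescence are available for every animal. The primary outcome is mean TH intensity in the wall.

**Eligible tissue.** Only wall with complete myenteric and submucosal plexuses will be measured. Handling can strip the outer muscle and myenteric plexus with almost no sign in micrographs, so avoiding visible tears is insufficient. A blinded analyst will reconstruct whole-segment 3D surfaces from both channels, examine all sides for exposed submucosa, and resolve doubts in slices. Stripped areas will be removed, and segments without intact wall rejected. Weak staining alone will not justify exclusion.

**Measurement.** With TH displayed, incoming mesenteric bundles will be cut out because they inflate the mean. They will be recognized by their path, since thresholding could delete plexus. Lumen and mucosa will be excluded to limit nonsympathetic signal. The outcome is summed original TH intensity within the mask divided by its volume.

**Checks.** We will review masks in 3D and compare excluded fractions between groups. Because the size of both biases is unknown, we will also report untrimmed and slightly retrimmed values. Any claim about fiber density will require fiber length from the same region.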